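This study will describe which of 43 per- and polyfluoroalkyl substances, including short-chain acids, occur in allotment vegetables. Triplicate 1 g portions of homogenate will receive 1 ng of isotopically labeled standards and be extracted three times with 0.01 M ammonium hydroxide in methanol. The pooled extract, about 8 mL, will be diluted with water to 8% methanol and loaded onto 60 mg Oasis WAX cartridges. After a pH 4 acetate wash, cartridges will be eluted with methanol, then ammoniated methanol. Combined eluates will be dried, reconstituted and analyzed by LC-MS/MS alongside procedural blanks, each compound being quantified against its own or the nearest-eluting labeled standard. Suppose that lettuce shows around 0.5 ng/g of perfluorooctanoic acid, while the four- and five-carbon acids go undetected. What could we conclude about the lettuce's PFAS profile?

I'm tempted to read this as lettuce dominated by PFOA, but that assumes short acids survive the preparation about as well as PFOA does. Could the remaining methanol wash them through? At 8%, it would barely disturb ion exchange, so it matters only if that mechanism is already weakened.

Here it probably is. The extract carries about 80 µmol of ammonia into 100 mL with no pH adjustment, and could well stay near pH 9 despite the lettuce's buffering. WAX is then largely uncharged, and the acidic wash comes too late. A gram of lettuce also supplies roughly tens of micromoles of nitrate and organic anions, comparable to the cartridge's whole capacity. PFOA can hold on hydrophobically, whereas the four- and five-carbon acids could largely break through.

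Would the standards cancel this? A matching label corrects partial loss, but cannot restore a signal that falls below detection. A longer-chain surrogate would be retained better and hide the loss. Procedural blanks lack the competing anions and early-eluting ion suppressors, so their detection limits could be far too optimistic.

I would conclude that the lettuce contains about 0.5 ng/g of PFOA, given clean blanks, and that the short acids remain undetermined. They move readily into leaves and could even exceed PFOA. Before reporting a profile, I would check the absolute recovery of their own labels in lettuce and establish detection limits with spiked homogenate. If recovery is poor, I would load at about pH 4 on a larger cartridge.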